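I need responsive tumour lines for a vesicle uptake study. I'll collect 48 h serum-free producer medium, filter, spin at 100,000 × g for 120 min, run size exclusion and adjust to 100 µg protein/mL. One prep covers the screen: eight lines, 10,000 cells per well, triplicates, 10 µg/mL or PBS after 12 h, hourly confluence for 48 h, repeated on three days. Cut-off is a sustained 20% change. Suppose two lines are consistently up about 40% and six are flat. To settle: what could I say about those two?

Let's write down what differs between our wells. Each line is compared with itself, and provided we match the 10% addition with PBS, medium dilution cancels. Could production variation create the split? All eight lines get the same prep, so batch differences cannot explain two rising while six stay flat. A weaker batch might shrink the effect, but it would have to halve to reach our cut-off.

What doesn't cancel is everything that travels with the vesicles, since PBS never met the producer cells. Pelleting followed by size exclusion should remove most free growth factors, so those are an unlikely explanation, although bound proteins and similarly sized particles can remain.

We also measure covered area. Cells spreading 40% more would look like 40% more cells, which is plausible enough that we should inspect the images and count nuclei before saying "proliferation".

So we can say that these two lines reproducibly gain about 40% in confluence with this preparation at 10 µg/mL, and they are sound choices to take forward. A fresh prep and a vesicle-depleted control in the follow-up would extend that claim to the vesicles generally. Uptake needs its own measurement, as the six flat lines may internalise just as much.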